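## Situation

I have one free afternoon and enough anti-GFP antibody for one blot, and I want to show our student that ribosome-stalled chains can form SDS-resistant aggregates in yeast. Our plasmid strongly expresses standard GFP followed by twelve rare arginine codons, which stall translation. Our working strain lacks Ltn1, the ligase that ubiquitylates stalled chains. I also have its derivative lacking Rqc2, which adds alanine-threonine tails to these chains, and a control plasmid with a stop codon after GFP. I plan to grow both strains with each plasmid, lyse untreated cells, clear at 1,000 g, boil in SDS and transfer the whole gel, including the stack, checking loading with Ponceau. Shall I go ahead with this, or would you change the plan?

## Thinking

With only one blot available, what matters is whether the aggregates will form, reach the membrane and be distinguishable from an artefact.

Formation seems likely. Without Ltn1, stalled chains escape their usual degradation, while Rqc2 remains available to add alanine-threonine tails. I am relying on a small body of experimental results in saying that these tails promote detergent-resistant aggregation and that rare arginine runs make effective substrates. Strong expression favours accumulation, so I see no reason to add stress or a proteasome inhibitor.

Could GFP itself spoil things? A tightly folded protein can hide lysines from Ltn1, but that hardly matters when the ligase is absent. Nor must GFP unfold for its tails to associate, and the antibody does not need it to fluoresce.

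Losing the material during preparation would be a more serious problem. A hard clearing spin could pellet it, but 1,000 g should mainly remove unbroken cells and debris. Boiling might dissolve some assemblies, although survival in SDS is the property you want to show, and these aggregates generally leave a resistant fraction. Very large species may barely enter the gel, which you have allowed for by transferring the stack. Their transfer may be incomplete, but you need only a qualitative comparison.

That leaves the possibility that signal near the wells is merely overexpressed GFP or trapped lysate. The stop-codon plasmid tests that in both strains. The derivative lacking both Ltn1 and Rqc2 then shows whether stalled chains need Rqc2 to aggregate, and Ponceau will expose uneven loading. Your four lanes already answer the objections I would raise.

I expect a high-molecular-weight smear or signal in the stack mainly from the stalling reporter in the strain lacking only Ltn1, probably with a short smear just above the monomer from tailed chains. Both should largely disappear without Rqc2, leaving a sharper monomer band, while the stop-codon lanes should show ordinary GFP. I am fairly confident of that pattern, though less sure of its intensity. Go ahead as planned.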